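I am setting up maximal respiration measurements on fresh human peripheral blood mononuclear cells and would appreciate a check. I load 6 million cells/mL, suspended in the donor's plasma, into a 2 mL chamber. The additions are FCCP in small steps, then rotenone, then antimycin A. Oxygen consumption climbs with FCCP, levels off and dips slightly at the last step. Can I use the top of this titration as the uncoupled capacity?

Yes, you can. Choosing a titration peak causes trouble in these cells when the reagent is digitonin, used to permeabilize them. There, the dose giving the most respiration on succinate and ADP depresses the later uncoupled rate, so it has to be chosen from full runs in which ADP-stimulated and uncoupled rates agree and stay high. Your cells are intact in plasma and receive no detergent, so that problem cannot arise.

Carry on with the standard procedure. Let routine respiration stabilize, then add each FCCP step once the previous response has settled. Take the highest stable rate, subtract the residual rate after rotenone and antimycin A, and normalize to the cell count. The final dip is the expected inhibition by excess uncoupler and shows that you titrated far enough, so leave it out of the averaging window.

Repeat the titration for every sample, since plasma proteins bind FCCP and the amount needed can vary between donors. Keep cell density and time since collection consistent, and report the result as intact-cell uncoupled capacity.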